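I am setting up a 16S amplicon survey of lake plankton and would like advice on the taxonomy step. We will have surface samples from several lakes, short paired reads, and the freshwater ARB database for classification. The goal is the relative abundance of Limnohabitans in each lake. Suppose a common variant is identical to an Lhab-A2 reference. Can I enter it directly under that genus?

No, because in one version of that database Lhab-A2 covers both LimD, which belongs to Limnohabitans, and GKS16, which is related to Polaromonas. An identical match gives you the tribe, and counting the whole tribe brings in any GKS16 present.

You may wonder how they came to share a label. Probably 16S differs too little between these genera, and alignment errors may play a part. Your decision does not depend on the explanation, since the label covers both lineages either way.

A workable plan is to realign your variants in MAFFT together with the tribe's references and named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. Check one bootstrapped tree to see whether each variant joins LimD, marked by clones FukuN55 and PIB-25, or GKS16, marked by clones GKS16 and JEG.e1. How well this resolves short amplicons is not established, so let weak support mean undecided.

Count Lhab-A1 and Lhab-A3 as Limnohabitans and leave Lhab-A4 out. Enter your variant as Comamonadaceae, tribe Lhab-A2, and promote it only if it joins LimD with good support.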